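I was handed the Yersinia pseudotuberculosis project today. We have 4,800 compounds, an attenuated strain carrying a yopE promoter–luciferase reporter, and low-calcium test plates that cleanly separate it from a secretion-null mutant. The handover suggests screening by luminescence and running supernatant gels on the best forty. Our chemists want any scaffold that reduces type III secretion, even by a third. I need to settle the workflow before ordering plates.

That "even by a third" decides the design. Luminescence reports a secretion block through feedback, which appears to need roughly 70% inhibition or more. A compound cutting secretion by 30–50% could look just like vehicle, so a looser cutoff is unlikely to help. qPCR has the same blind spot, and growth rescue is an unproven backup. I need to measure secretion for all 4,800.

First I'll titrate known inhibitors, including a partial one, and plot each readout against secretion on gels. The threshold rests on few compounds, and our test plates show only that we can see a complete block.

For the screen, I'll pregrow a YopM–β-lactamase strain in low calcium at 26 °C, dispense 25 µl into 384-well plates, add compounds at about 50 µM, and incubate for two hours at 37 °C. After centrifuging, I'll mix 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin and read absorbance (A) at 490 nm after 30 minutes.

Inhibition is 1 − (A_compound − A_null)/(A_vehicle − A_null), with cell density accounted for. I'll set the cutoff from replicate noise, aiming to detect about 30%, and keep reproducible hits whatever their luminescence. Then I'll exclude toxicity and β-lactamase inhibition and confirm on gels of native effectors and translocators, since substrates can respond differently.

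Luciferase will help me classify hits. Those that dim it get retested at 37 °C in high calcium, where feedback is off, alongside an lcrF deletion to show that the signal can fall further. Dimming only in low calcium suggests feedback. Dimming in both suggests an expression effect, so I'd check unrelated genes and virulence plasmid copy number.

Finally, I'll test translocation into host cells and inspect them for toxicity. I should warn the chemists that finding compounds that block only translocation would take a cell-based primary screen.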